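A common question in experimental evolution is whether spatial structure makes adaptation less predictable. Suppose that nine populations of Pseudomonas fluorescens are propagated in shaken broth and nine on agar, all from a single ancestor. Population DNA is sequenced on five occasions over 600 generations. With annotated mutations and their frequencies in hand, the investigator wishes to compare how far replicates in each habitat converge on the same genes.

Compare the habitats twice, first with every mutation and then without the transients, meaning mutations detected on only one occasion in a population.

The reason lies in the usual score, Jaccard similarity, which divides the genes two populations share by the genes mutated in either. Two lists of eight genes with four in common score 4/12. Give each six private transient genes and they score 4/24, although their lasting changes are untouched. Unequal numbers of transients can thus produce an entire apparent habitat effect. A frequency cutoff admits any transient that briefly rises above it, and chance overlap among thousands of genes is far too small for its subtraction to repair the loss.

Begin by removing ancestral, synonymous and low-frequency variants. Next, count the occasions on which each remaining mutation occurs in its population. Only then group by gene, so that different transients in one gene cannot pass as persistent. Give each population a full gene set and a persistent set, the latter built from mutations detected twice or more, whether or not they fixed.

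Record how many genes each population loses to the filter, and see whether the losses follow habitat, read depth or batch. For both kinds of set, subtract mean similarity among agar replicates from that among broth replicates. Obtain P values by shuffling habitat labels among populations, as the pairwise scores are not independent. Present both analyses, and rest statements about lasting convergence on the persistent one.

Read the effect sizes closely. Transients probably account for a gap that nearly closes when the less similar habitat also loses more genes. They cannot wholly account for one that remains. Loss of significance alone does not show equal parallelism.

Finally, repeat the calculation with high-frequency mutations new to the last sample restored. The filter needs a time series, can discard real adaptation between widely spaced samples, and does not prove selection. Empirical evidence on the size of the dilution is thin, so judge it from your own two analyses.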